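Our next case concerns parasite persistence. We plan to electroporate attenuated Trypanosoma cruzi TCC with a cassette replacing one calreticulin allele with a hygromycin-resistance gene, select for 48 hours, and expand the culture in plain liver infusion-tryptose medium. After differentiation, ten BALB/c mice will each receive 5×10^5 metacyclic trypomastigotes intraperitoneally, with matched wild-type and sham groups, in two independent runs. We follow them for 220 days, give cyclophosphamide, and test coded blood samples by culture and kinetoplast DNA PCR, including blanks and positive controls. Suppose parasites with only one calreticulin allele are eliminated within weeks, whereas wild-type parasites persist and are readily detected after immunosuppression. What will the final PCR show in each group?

The result depends on what is actually in the inoculum. Stable integration in T. cruzi is rare, and hygromycin kills these slowly dividing parasites over days to weeks, so selection normally takes several weeks. After only 48 hours, many untransfected cells will survive and regrow in plain medium. Even if a generous one in a thousand cells integrated the cassette and selection killed 99% of the rest, the culture would remain roughly 90% wild type. Each mouse would then receive about 4.5×10^5 wild-type parasites, nearly the control dose.

Reversion during months without drug is a much smaller concern. It would require a rare recombination event before the mutants were cleared, and would add little to the wild-type parasites already present.

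Expect kinetoplast PCR to be positive in the wild-type group, positive at a similar frequency in the supposed mutant group, and negative in the shams. The true mutants will have disappeared, but this PCR cannot distinguish genotypes, so you would wrongly conclude that losing one allele does not affect persistence. Before infecting, select until mock-electroporated cultures are dead, clone the survivors, and confirm replacement by junction PCR and copy number. A verified clone should then give negative final samples.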